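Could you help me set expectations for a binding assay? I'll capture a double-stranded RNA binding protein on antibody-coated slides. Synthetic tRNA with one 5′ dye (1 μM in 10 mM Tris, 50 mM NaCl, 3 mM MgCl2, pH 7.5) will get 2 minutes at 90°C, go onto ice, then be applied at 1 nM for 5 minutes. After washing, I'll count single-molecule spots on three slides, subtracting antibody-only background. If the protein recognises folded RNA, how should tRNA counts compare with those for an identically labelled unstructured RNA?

The step I looked at hardest is heating with magnesium, which promotes backbone cleavage and could leave your 5′ dye on fragments that no longer fold. To erase the comparison, though, it would need to cut most of the molecules. Your exposure is only two minutes, and Tris set to pH 7.5 at room temperature falls to around pH 6 at 90°C, which slows the reaction. My rough expectation is that a minority of the tRNA gets nicked, lowering counts modestly. Adding the magnesium after heating would avoid this cheaply, but the assay shouldn't depend on it.

The other question is whether the tRNA presents a suitable structure. Cooling quickly at 1 μM favours intramolecular folding, and although some unmodified tRNA may misfold, most should still contain paired stems. The stacked acceptor and T stems provide about twelve base pairs, near the short end of what a double-stranded RNA binding domain uses. Some complexes may therefore be lost in the wash, but a truly unstructured RNA offers still less to hold.

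If the protein recognises this kind of folded RNA, expect clearly more background-subtracted spots with tRNA, with the unstructured control near zero. Counts may well be lower than for a long perfect duplex, and the exact ratio will depend on affinity and dissociation during washing. Keep magnesium in the dilution and wash buffers to maintain the fold. An excess would show a preference for structured RNA, without distinguishing recognition of the stems from recognition of the whole tRNA shape.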